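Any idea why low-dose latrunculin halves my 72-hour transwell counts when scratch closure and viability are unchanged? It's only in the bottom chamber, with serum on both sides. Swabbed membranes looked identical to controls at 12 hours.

My best bet is that cells cross, then drop off. Latrunculin can weaken anchoring, and long runs with serum on top favour detachment. Your 12-hour membranes and scratch closure suggest motility is intact, though the drug diffuses into both chambers.

- Check detachment first by counting cells on the well floor and in the lower medium. Scale field counts by area (24-well floor 1.9 cm², membrane 0.33 cm²), then add underside, floor and floating cells. Totals matching controls suggest weaker anchoring with unchanged crossing.
- Impaired division is next, because one lost doubling halves counts without harming viability. Count cells grown in ordinary wells at that dose for 72 hours, and look for binucleate cells with DAPI.
- A delayed or pore-specific migration defect remains possible if both checks are negative. Test it by pretreating for 60 hours before a short transwell.

Next time, read at 12 to 24 hours, with drug on both sides and serum only below. Keep the lower wells, and coat the underside with fibronectin if cells still fall off.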